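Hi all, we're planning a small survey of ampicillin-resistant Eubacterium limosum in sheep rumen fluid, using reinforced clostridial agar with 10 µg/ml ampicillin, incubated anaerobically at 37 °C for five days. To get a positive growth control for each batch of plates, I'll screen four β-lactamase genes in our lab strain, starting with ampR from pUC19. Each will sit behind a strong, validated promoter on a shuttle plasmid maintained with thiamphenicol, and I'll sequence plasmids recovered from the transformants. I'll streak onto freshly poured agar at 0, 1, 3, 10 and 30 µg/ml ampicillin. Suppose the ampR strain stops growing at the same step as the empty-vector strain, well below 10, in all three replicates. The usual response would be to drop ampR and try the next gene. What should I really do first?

The purpose of the screen is to obtain one strain that grows reliably at 10 µg/ml, so troubleshooting ampR is worthwhile only if the result could be false or points to a fault that would also defeat the other genes.

A missing or rearranged construct is unlikely, given thiamphenicol selection and sequencing of the recovered plasmids. The promoter is validated. Ampicillin decay during incubation would allow extra growth, so it cannot explain a failure to grow. The drug-free plates show whether the medium and anaerobic conditions support both strains, and inhibition well below 10 µg/ml is plausible for susceptible E. limosum, giving no particular reason to suspect overdosed agar.

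The empty vector deserves a moment, because some shuttle backbones already carry a β-lactamase gene for selection in E. coli. That could make the two strains look alike, but it would not rescue ampR, since neither approaches the required concentration. Likewise, the burden of strong expression, uneven streaking or the roughly threefold steps could conceal a small benefit. A benefit that small, invisible in three replicates, would be useless for checking batches of plates.

What remains is that ampR encodes TEM-1, an enzyme from Gram-negative bacteria that normally accumulates in the periplasm. In Gram-positive E. limosum it might be poorly translated, inefficiently exported or lost into the agar. None of these is established by the result. A nitrocefin assay on cells and supernatant could narrow the possibilities, but either outcome would leave this strain unsuitable, and repairing it would probably take more work than testing three candidates already planned. The export risk does justify choosing their order, which costs nothing.

The usual response is therefore right, with fairly high confidence. Drop this ampR construct and test the next gene, taking first any candidate that comes from a Gram-positive organism and retains its own signal peptide.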